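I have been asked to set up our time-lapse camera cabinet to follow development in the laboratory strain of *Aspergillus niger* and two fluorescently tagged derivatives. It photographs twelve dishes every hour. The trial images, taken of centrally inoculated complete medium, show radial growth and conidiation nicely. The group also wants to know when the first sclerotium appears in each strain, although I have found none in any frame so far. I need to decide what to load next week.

This strain makes essentially no sclerotia unless induced, so more frames of those dishes will not help. Triton X-100 brings them out, but it fails on complete or minimal medium. I will load malt extract agar with 1% (v/v) Triton, each dish spread with 25–100 conidia, and hold the cabinet at 30°C with identical illumination throughout. The untagged parent and detergent-free dishes go in alongside. On day 6 I will check the images against colony margins under a stereomicroscope, then continue to day 14. What I am timing is induced formation.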